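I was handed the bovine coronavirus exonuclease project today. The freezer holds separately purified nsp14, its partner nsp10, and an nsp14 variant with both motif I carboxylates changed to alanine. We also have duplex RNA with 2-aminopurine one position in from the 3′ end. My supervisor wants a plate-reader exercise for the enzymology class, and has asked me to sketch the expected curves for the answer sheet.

I can sketch a quick plateau for wild type and a flat blank. Can I draw the variant flat too? That would be a guess. Even for SARS-CoV-2 D90A/E92A, labs disagree for unknown reasons. There is limited evidence of slow, nsp10-dependent cleavage with this reporter, and a related virus's mutant can retain activity, yet FRET and gels elsewhere show nothing with plenty of enzyme. None of that settles our protein, so I need a pilot.

I'll try 10 µM RNA, 0.1 µM nsp14, 1 µM nsp10 and 2 mM magnesium at 30°C, exciting at 310 nm and reading at 380 nm. Our reporter takes two excisions to release, so a slow enzyme could lag through a short read. I'll continue well past the wild-type plateau, with enzyme-free RNA as zero.

A rise would tempt me to blame RNase. I'll therefore run every protein alone, variant included, beside the mixtures at matching concentrations. A comparable rise from one protein suggests contamination. A rise requiring both supports real catalysis, without excluding wild-type carryover. After a gel cross-check, I'll write "detected" or "not detected," with our conditions and detection limit.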